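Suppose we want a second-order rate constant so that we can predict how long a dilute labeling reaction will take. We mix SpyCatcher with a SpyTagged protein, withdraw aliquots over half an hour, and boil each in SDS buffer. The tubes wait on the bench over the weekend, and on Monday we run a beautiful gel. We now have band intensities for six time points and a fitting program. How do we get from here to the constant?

A band shift counts every bond formed before the partners separate, including any formed after boiling. SpyCatcher can apparently keep coupling in stored SDS samples, possibly by refolding. Our early points, rich in unreacted partners, could therefore read too high and distort the constant. Treat them as upper bounds and collect new ones. Stagger the starts so that all six reactions end together, heat them in SDS at 95 °C for five minutes, run the gel immediately, and fit those fractions. The evidence is sparse, so check any proposed storage against a freshly run aliquot.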